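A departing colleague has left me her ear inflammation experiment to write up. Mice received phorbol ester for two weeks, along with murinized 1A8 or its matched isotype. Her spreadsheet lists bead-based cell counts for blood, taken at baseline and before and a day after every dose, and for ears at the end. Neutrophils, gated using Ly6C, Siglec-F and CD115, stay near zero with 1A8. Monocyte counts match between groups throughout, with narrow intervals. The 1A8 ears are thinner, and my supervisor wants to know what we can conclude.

The monocyte columns catch my eye, because they are absolute counts and they match in both blood and ear. Repeated murinized 1A8 can push monocytes up while removing neutrophils. When it does, a thickness difference might come from either change, and the experiment needs repeating with a regimen shown to leave monocytes alone. Here they did not move, so I can analyze this as an ordinary depletion experiment.

First, I'll document the comparison. Both groups were inflamed, and the control antibody matches the depleting antibody's isotype. That makes the control group the right reference for both cell numbers and thickness.

Second, I'll plot neutrophils over time. Her gates do not rely on Ly6G, so the disappearance cannot be explained by injected antibody covering the marker. The samples taken before redosing show that the cells did not return between injections, and the ear counts show that depletion reached the tissue.

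Third, I'll put the monocyte ratios, treated over control, beside that plot with their confidence intervals. The intervals are narrow, so they give positive evidence of stability. I'll use cells per microliter and per ear. Expressed as percentages, these same monocytes would seem to increase simply because the total has shrunk.

Fourth, I'll estimate the effect. I'll calculate mean thickness in the depleted group minus mean thickness in the controls, with a 95% confidence interval from Welch's method. The mouse is the unit, so wherever she measured both ears, I'll average them first.

Finally, I'll write the conclusion. If the interval excludes zero, I'll say that the result supports a neutrophil contribution to ear thickening in this strain and on this schedule, and give its size. I see no reason to request a rat 1A8 cohort or a neutropenic line. I can start on the figure today.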